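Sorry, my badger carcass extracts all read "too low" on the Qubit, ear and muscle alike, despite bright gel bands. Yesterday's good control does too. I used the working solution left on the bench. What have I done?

Most likely the working solution has gone off, and your extracts are fine. The dye is light sensitive and the diluted solution is best used within hours. Bright bands and a failed good control both point to the assay.

Make fresh solution in a plastic tube, diluting dsDNA reagent 1:200 in its matching room-temperature buffer. Use 190 µl plus 10 µl for each standard, and 198 µl plus 2 µl for samples. Vortex, leave for two minutes in the dark and read new standards rather than reusing the stored calibration. Test the control and one extract first. If the control matches yesterday's value, rerun the rest.

If it still fails, look at the raw standard readings. Standard 2 should be many times brighter than standard 1. If they are similar, the dye was omitted or the stock dye or standard has deteriorated, so try another kit. If they are reversed, the standards were swapped. If they look right, check that the selected assay matches your kit (dsDNA HS or BR), that you are using proper Qubit tubes and that the pipette really delivers 2 µl.

Should you need numbers before you can get another kit, estimate them on a gel against a ladder of known mass, which is good enough for PCR. With bands that bright, the fresh HS assay may read "too high", in which case just dilute an aliquot tenfold.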